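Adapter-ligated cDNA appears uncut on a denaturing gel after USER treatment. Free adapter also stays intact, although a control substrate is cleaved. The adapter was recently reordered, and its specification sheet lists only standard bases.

The reordered adapter was most likely made with thymine where the deoxyuridine should be. USER needs a uracil in DNA to cut, and a sheet listing only standard bases suggests that the modification was lost during ordering. The cleaved control shows that the enzyme works, while the intact free adapter points away from the cDNA or the ligation.

Compare the sheet with the original order, looking for an explicit internal deoxyuridine code, and ask the supplier what was synthesized. The mass report is only weak evidence, because thymine and uracil differ by just 14 Da. If the position was entered as an RNA uridine, that will not be cut either. In both cases, reorder with internal deoxyuridine and HPLC or PAGE purification, checking that the 5′ phosphate and any 3′ block are also specified.

To confirm it today, treat about 10 pmol each of the new adapter, any remaining old lot, and the control with 1 unit of USER for 30 minutes at 37 °C. Include untreated lanes and a reaction containing both new adapter and control. Heat in formamide and run a warm 15% urea gel, since hairpins can refold and migrate misleadingly. If only the new adapter resists, the lot is at fault. If the control also resists in the mixture, the stock contains an inhibitor and needs desalting. Should the supplier confirm deoxyuridine, check that cleavage would give a resolvable size change, then try an hour with more enzyme, as uracil in a hairpin loop can be removed slowly.

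More USER will not rescue material ligated to an adapter without uracil, so plan to repeat the ligation from retained cDNA or RNA. If the samples are irreplaceable, try PCR on a small aliquot, because some designs amplify unopened if both primer sites are accessible, though often with lower yield and more bias. Keep the rest frozen, and test the replacement adapter for cleavage, both free and ligated, before committing samples to it. If only the ligated product resists, column-purify it and digest in fresh buffer, since USER can cut poorly in a heat-inactivated ligation containing PEG.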